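One or two parts per hundred of the lipid PI3P is customary in vesicles used to study HOPS, a yeast complex that links membranes. Its cousin CORVET looks inactive on them, but works at about ten parts. When a recipe is built around the easier case, a difference of degree can resemble a difference of kind.

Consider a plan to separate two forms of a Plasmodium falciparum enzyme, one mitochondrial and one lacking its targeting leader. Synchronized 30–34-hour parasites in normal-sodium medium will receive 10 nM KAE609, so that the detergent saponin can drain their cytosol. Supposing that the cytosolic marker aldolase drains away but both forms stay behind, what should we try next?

The treatment would have proved adequate only for a different molecule, and responders with higher thresholds can sit unmoved under such conditions. With aldolase as our HOPS, the leaderless enzyme may be our CORVET. We might wrongly decide that it enters an organelle anyway.

The analogy cannot supply the dose, but this assay has a known working value. For unexplained reasons, a cytosolic enzyme can leak partly at 100 nM and fully at 1 µM, while mitochondrial signal persists. Repeat with both doses and vehicle for two hours before adding 0.05% saponin. Require the leaderless form to disappear at 1 µM before interpreting what remains of its partner.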